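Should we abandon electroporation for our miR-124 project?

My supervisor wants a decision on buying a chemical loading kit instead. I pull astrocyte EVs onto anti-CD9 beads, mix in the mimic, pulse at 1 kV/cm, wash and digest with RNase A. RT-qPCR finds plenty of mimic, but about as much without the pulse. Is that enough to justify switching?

Not yet, because your assay could be hiding successful loading. Antibody beads hold on to double-stranded mimic, and some withstands both washing and digestion. If that dominates both tubes, they look alike whatever the pulse achieved. Extra RNase helps little, and extra washing loses EVs.

Repeat the experiment with the beads blocked first. Give the EV-beads 5 minutes at room temperature in electroporation buffer containing 25 µg/mL poly(A) RNA. Only then add mimic to 10 ng/µL. Stem-loop TaqMan tolerates the carrier, whereas tailing assays need checking.

Your unpulsed signal should drop. Now try 3 kV/cm alongside 0 and 1, as your present field may be too gentle. That means 600 V across 0.2 cm, with short pulses and a buffer-only arcing test.

For mimic and U6 separately, raise the per-cycle amplification factor to the power of unpulsed Ct minus pulsed Ct. Divide the mimic result by the U6 result.

If this enrichment climbs with field and detergent plus nuclease removes the gain, electroporation is loading your EVs. The settings are not broadly validated, and delivery to cells needs its own test.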